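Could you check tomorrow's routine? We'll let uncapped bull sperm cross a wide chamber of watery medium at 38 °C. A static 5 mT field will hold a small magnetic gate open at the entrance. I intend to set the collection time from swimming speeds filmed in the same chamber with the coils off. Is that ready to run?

You are timing a living motor under one condition and using it under another, so I looked for any change in how it is held. A flagellum responds to restraint. When bull sperm wear iron-coated caps, a field like yours can make them about 1.6 times as fast, probably because limiting the head's swing reshapes the beat. A schedule based on coils-off footage would then have you collecting late.

That requires something magnetic on the head for the field to grip. Your cells are uncapped, so their heads swing just as freely with the coils on. Use the measured speeds without correction, and set your collection time as planned.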